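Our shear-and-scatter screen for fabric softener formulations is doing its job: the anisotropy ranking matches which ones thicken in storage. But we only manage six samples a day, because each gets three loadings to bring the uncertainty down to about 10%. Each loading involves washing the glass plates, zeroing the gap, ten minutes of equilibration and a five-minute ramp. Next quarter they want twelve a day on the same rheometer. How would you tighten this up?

I'd stop giving every sample three loadings. Load each once and repeat only those near your decision threshold. You currently do 18 loadings a day, which would cover twelve samples, one reference and five repeats.

If 10% is the standard error of three, a single loading is good to about 17%, enough to separate clearly good from clearly bad. Test this on existing data by ranking on first loadings alone and counting how many decisions change. Start by repeating anything within about 30% of the cutoff, and see whether that fits into five slots.

Then make room for more repeats, in this order:

- Buy a second set of glass plates, so washing and drying happen during the next run.
- Hold samples and spare plates at test temperature. If the wait is mostly thermal, three to five minutes may do. Watch the pattern after loading, since structural recovery could take longer.
- Replace the ramp with one or two short holds at the rates that best predicted thickening, checking that the changed shear history preserves the ranking.
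- If you can clean the plates in place, compare that with swapping, as it may let you zero just twice a day.

Assuming an eight-hour day, each loading now takes about 27 minutes. Reaching 20 gives you 24 loadings, enough for duplicates of everything if singles prove too noisy. Triplicates would need about 13 minutes, which is a stretch.

It's also worth attacking the scatter itself. Softener vesicles remember shear, so dispense a fixed volume with a wide-bore tip and close the gap at the same slow speed. Be cautious with strong preshear, which could erase the differences you're screening for. Repeated ramps on one loading won't substitute for fresh loadings either.

Before switching, run eight to ten formulations both ways, including borderline ones, and keep the shortcuts that give the same decisions.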